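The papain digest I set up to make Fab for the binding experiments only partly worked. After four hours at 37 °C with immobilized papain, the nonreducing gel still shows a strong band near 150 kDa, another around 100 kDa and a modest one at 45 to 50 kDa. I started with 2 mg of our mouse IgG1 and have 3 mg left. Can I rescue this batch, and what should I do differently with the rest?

Yes, it is probably rescuable. The 150 kDa band is intact IgG, the 100 kDa band is F(ab')2 or IgG missing one arm, and the smallest is Fab, possibly with Fc. Mouse IgG1 is relatively resistant to papain, and oxidized cysteine makes matters worse.

Exchange the digest into 20 mM phosphate, 10 mM EDTA and 20 mM freshly dissolved cysteine. Adjust to pH 7.0 afterward, because cysteine hydrochloride is acidic. Add fresh, equilibrated resin and mix end over end at 37 °C, sampling at two hours, six hours and overnight. Quench gel samples with excess iodoacetamide before heating, or the cysteine will reduce them and confuse the result.

For the remaining 3 mg, I would use immobilized ficin, which suits mouse IgG1 better. Use about 25 mM cysteine with EDTA in citrate at pH 6.0 for three to five hours at 37 °C, since low cysteine favors F(ab')2. Pilot 100 to 200 µg first. Ficin is also the fallback if the rescue stalls.

Desalt, then remove Fc and IgG on protein A in a high-salt binding buffer at pH 8.5 to 9, as mouse IgG1 binds poorly in PBS. Finish with size exclusion, because F(ab')2 passes through protein A and even a little can make off-rates look too slow.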